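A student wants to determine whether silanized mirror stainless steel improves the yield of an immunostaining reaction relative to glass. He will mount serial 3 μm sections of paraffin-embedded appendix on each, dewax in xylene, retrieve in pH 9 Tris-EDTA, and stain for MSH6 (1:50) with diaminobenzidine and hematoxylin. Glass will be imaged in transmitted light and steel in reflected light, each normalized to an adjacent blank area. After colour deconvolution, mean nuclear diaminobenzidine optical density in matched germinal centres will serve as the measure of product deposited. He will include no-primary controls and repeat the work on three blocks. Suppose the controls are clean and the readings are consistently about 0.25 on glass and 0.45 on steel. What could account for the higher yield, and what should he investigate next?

I first need to ask what optical density measures here. It depends on how much absorber the light crosses. On glass, light crosses the section once. On mirror steel, it passes down through the section, reflects and crosses it again. Identical diaminobenzidine deposits should therefore read roughly twice as dense on steel. Normalizing to a blank corrects for illumination and reflectivity, but leaves that doubled path, and clean no-primary controls contain no product to reveal it.

With no improvement at all, I would expect 0.25 to become about 0.50. The observed 0.45 is 1.8 times the glass value, and surface reflection or stray light could easily explain the shortfall. Steel might alter heating during retrieval, but I have no excess signal that needs such an explanation. Because diaminobenzidine also scatters, I wouldn't simply halve the reading either.

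My reading is that the apparent gain is optical and gives no evidence of higher yield. He should next image hematoxylin-only sections on both supports, where I expect a similar ratio. More decisively, he could image one stained glass section in transmission, then in reflection with a mirror directly against it. Any remaining chemical advantage would need a measurement independent of the support, such as a soluble peroxidase product read in a plate.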